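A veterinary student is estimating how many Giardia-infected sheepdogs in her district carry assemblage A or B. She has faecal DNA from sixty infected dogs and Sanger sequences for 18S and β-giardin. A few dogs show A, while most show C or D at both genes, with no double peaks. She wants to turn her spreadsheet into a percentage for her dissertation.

Most people would divide the A-positive dogs by sixty and count the rest as negative. To see what that assumes, consider a dog carrying D and B.

Let m be the probability that 18S shows only D. Let c be the probability that β-giardin also shows only D, given that 18S did. Then

P(both show only D | D and B present) = m × c.

Agreement excludes B only if this product is tiny. Yet both assays often favour other assemblages over B, so both factors can be large. The poorly copied template need not produce any second peak.

Shrinking the product requires an assay with different preferences. She should therefore run glutamate dehydrogenase on every extract, perhaps adding assemblage-specific PCRs. These probabilities are poorly known and depend on primers, so she should verify coverage with prepared DNA mixtures.

Count Y dogs with reliable A or B anywhere, and N with neither after successful assays able to expose both in mixtures. The remaining U = 60 − Y − N are undetermined, including dogs with only the two matching C or D reads. Report at least 100Y/60 percent, together with U.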